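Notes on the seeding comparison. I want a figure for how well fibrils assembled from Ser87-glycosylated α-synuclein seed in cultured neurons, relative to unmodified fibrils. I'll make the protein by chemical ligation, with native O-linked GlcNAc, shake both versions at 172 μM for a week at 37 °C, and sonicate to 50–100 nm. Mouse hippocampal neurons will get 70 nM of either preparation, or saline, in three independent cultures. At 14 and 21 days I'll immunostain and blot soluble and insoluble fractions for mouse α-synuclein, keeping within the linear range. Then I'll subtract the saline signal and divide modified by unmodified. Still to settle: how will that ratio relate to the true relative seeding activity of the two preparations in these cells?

Insoluble mouse α-synuclein reports recruitment of the neurons' own protein, and dose, fragment size and cultures are matched. Could O-GlcNAcase strip the seeds after uptake? It would need to reach a sugar in or beside a packed fibril core, which should be slow. The fold was also set during assembly, and should persist and template even if some sugar were lost. Any such processing is part of how this preparation behaves in these neurons, which is the quantity being measured.

With background subtracted and signals linear, the ratio should approximate the true relative seeding activity at 70 nM. I'll report it separately for days 14 and 21, with the spread across cultures.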